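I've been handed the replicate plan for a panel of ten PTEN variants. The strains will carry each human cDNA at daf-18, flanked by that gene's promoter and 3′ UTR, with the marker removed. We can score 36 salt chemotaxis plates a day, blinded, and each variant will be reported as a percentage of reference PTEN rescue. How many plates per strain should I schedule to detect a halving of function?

Any sample size I calculate rests on a positive control that is itself an engineered substitute, presumed to work because it sits where the original did. An imported sequence can be transcribed in the right place and still contribute no measurable function. If the control lands on the floor, replication only locates the floor more precisely.

My denominator is reference PTEN minus null. With the planned flanks, I should expect that to be about zero, since those animals avoid salt as deletion mutants do. They may make too little protein, although that is unproven. My percentages would be noise divided by noise, and weeks of scoring would classify nothing.

The schedule therefore has to begin with a different strain. PTEN does rescue at single copy as native promoter, GFP::T2A, PTEN and unc-54 3′ UTR, with the selection cassette left downstream. I'll ask for exactly that and cancel the marker removal, because the effect hasn't been traced to any one part.

Then I'll book a pilot of reference, matched null and wild type on the same day, with 100–200 adults per plate for 40 minutes. Each plate counts as one replicate. Rescue may be partial, so I need the gap from the null to stand well clear of plate variation. If it does, I'll choose plate numbers to detect half that gap, and have all ten variants built in the same layout.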